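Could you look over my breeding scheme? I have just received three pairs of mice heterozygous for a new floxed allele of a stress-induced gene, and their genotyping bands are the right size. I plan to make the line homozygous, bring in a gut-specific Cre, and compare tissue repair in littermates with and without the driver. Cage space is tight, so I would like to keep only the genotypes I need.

Keep the wild types. An insertion can silence a gene despite correct genotyping bands, leaving both planned groups deficient. Atf4 allele MGI:4360510 reportedly does this by disrupting its first splice donor.

First sequence your insertion junctions and inspect the splice sites. Intercross the heterozygotes without Cre, apply the inducing stress, and measure gut protein in homozygous and wild-type littermates. Divide the homozygote signal by the wild-type signal, correcting both for background and loading. A ratio near one in healthy mice supports your scheme. An intermediate ratio requires wild-type controls throughout, and one near zero calls for another allele.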